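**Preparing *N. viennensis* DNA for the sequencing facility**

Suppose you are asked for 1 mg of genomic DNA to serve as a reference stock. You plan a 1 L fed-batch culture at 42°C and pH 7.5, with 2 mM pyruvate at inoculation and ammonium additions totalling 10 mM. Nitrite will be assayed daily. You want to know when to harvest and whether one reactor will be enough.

1. **Budget on 2 × 10⁸ cells/mL.** With the planned recipe, cell numbers plateau there from about 6 mM nitrite, although nitrite continues to rise. At about 3.4 fg of DNA per cell, a litre gives roughly 0.7 mg. The final nitrite reading would wrongly promise more than 1 mg.
2. **Raise total pyruvate to 5 mM.** One mole per two moles of ammonium, counting all feeds, is a workable ratio. Pyruvate shortage is only a possible explanation for the plateau, so let measurements show what you gain.
3. **Measure cells with each late nitrite sample.** Nitrite alone cannot reveal a stall. Count directly, or extract a known volume and use DNA calibrated against 16S qPCR. Cells/mL equals DNA in fg/mL divided by 3.4.
4. **Harvest when measured DNA reaches the target or stops rising.** Waiting for more nitrite from a stalled culture adds no cells.
5. **Set the volume from the measurement.** Divide 1 mg by the DNA recovered per litre. Until you have that figure, schedule at least 1.5 L, or two runs of this reactor.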